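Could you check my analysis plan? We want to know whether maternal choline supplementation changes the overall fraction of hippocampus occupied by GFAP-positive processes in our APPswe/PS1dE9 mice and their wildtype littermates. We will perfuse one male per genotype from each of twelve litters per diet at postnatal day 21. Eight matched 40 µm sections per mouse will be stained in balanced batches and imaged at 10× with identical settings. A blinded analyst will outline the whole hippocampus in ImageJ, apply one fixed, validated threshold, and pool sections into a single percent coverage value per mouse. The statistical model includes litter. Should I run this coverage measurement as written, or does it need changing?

Because the diet is delivered through the dam, it comes bundled with her milk, care and cage. That would undermine an analysis treating pups as independent, but you have twelve litters per diet and litter in the model. Taking one male per genotype gives a within-litter genotype comparison, and pooling sections avoids inflating the sample size.

The transgenes could bring plaques, with autofluorescence and dense astrocyte clusters that distort a fixed threshold. At postnatal day 21, however, deposition is still months away. Perfusion and fixation affect GFAP staining and tissue shrinkage, but the procedure is too brief to induce appreciable new GFAP protein, and nothing here ties its quality to diet. Balanced batches likewise spread antibody and incubation differences across groups.

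The optics contribute some blur. At 10× through 40 µm, fine processes merge and overlapping ones project together, so coverage is an area index that exceeds the true volume fraction. This would matter for counting branches, but you are comparing overall coverage at equal thickness and identical settings. Brighter GFAP staining can also lift more processes above threshold, which is reasonably part of what GFAP-positive coverage means. The threshold is already validated, and adjusting it per image could erase a real difference.

Finally, the outline includes layers with different astrocyte densities, and choline might alter hippocampal size. Matched sections and blinded tracing of the whole structure prevent selective sampling, while a percentage of the outlined area is exactly the fraction you asked about. Dilution of a change confined to one layer is no defect when the question concerns the whole hippocampus.

Run the coverage measurement as written. I am confident that it is a sound way to test whether maternal choline changes overall hippocampal GFAP-positive coverage in these three-week-old males.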